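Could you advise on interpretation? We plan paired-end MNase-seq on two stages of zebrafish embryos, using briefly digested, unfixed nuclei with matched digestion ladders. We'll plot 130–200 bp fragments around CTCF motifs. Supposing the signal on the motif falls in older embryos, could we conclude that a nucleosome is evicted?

Unequal digestion is the usual objection, but your matched ladders answer it. My concern is that length alone identifies your particle, and anything of similar size inherits the expected name. Gene therapy vectors offer a precedent: altered particles can elute with normal ones, making one chromatography peak look pure.

In lightly digested native mammalian chromatin, bound CTCF sites can yield fragments of about 122–137 bp, possibly protected by the factor's complex. Your window could count some as nucleosomes, so lost binding would resemble eviction. Labs' results are mixed, and in zebrafish this is only a suspicion.

Check by plotting fragment length against midpoint distance from the motif at the more strongly bound stage. Start with 162–188 bp for flanking nucleosomes, omit 138–161 bp, and follow 122–137 bp separately. Those short fragments may include fragile nucleosomes, so before saying what left, run H3 ChIP after light and heavier digestion, and CTCF ChIP at both stages.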